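A protein fragment grips its partner with two motifs, one strong and one weak. After denaturing purification, I read, the weak motif can lose most of its hold, possibly because some local structure never recovers. The strong motif keeps binding, so overall affinity hides much of the damage.

My other reading concerns antibodies against a sugar site on HIV. An isolated envelope subunit often fails to pull them out of plasma, perhaps because they prefer the complete envelope or different sugars, and their activity gets credited elsewhere. In both cases, a convenient preparation conceals a real interaction.

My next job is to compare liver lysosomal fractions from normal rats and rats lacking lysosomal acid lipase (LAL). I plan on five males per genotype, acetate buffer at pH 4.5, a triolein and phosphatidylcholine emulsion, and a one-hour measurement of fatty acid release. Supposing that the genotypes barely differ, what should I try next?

I too would be using a reduced version of something elaborate, the surface on which an enzyme works. Whatever depends on the lost context fades, while anything independent of it sustains the total. LAL would be my weak motif, other acid lipases my strong one, and the droplet my lone envelope subunit. I might credit LAL's work to other enzymes. But nothing here has been unfolded, so gentler extraction isn't the remedy.

LAL needs negatively charged phospholipids, and with phosphatidylcholine alone, knockout mouse liver fractions can equal wild type. For rats that masking is only a suspicion. Before ordering more animals, I'll compare my emulsion with 300 µM triolein in 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) plus 17 µM bis(monoacylglycero)phosphate, each with and without the LAL inhibitor Lalistat 2 at 20 µM. If I'm right, inhibitor-sensitive activity should rise in normal rats and stay negligible in knockouts. I would then use the charged emulsion for LAL, and the original only for the other lipases.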